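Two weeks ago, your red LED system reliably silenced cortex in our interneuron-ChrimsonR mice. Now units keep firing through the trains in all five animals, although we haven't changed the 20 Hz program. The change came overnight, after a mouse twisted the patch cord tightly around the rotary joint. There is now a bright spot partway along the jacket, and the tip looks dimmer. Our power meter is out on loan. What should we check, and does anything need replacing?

The patch cord almost certainly has a broken fiber and needs replacing. The bright spot is light escaping at the break, leaving too little at the tip to drive the interneurons. It can't be usefully repaired, so match the core diameter, numerical aperture and connectors, and keep your 20 Hz program as it is.

To confirm, swap in a spare at the same LED current and compare the spots on white card. A phone camera with fixed manual exposure, kept below saturation, gives a rough comparison. If a new cord is also dim, clean and reseat the connectors, then bypass the rotary joint. If brightness returns, or flickers as you turn the joint, that needs replacing too. If output is weak even directly from the LED, check the driver setting and cable, then contact us about service.

Don't turn up the current to compensate, because transmission through a break changes as the mouse moves. Check that the joint spins freely and the cord has no excess slack, or it may happen again, and inspect that mouse's ferrule and headcap.

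Before resuming, verify silencing in one animal and measure tip power when you can borrow a meter. Flag all sessions since the twist as unreliable for silencing, and order a second cord as a spare.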